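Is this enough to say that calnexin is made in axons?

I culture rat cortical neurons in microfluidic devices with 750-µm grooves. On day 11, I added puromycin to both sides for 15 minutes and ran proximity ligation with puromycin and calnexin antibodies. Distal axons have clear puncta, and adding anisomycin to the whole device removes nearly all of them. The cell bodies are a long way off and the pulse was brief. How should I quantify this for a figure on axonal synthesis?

**Best answer:** So far you can write that newly synthesised calnexin was detected in axons, with its origin unresolved. Puromycin given to cell bodies alone can produce axonal puncta at your distance and pulse length. The trip needs only 750 µm in 900 seconds, or 0.83 µm/s, well within reach of fast transport. Somata make so much protein that a small exported share could show up, and the drug itself might spread. Your anisomycin result would look the same either way.

The essential change is to label one side at a time. Prepare sister devices as follows, always with the lower volume on the treated side, equal pulses and immediate fixation.

- For A, give puromycin only to axons. Photograph the somata too, because anything beyond a trace there means that isolation failed.
- For S, give it only to somata. They should light up, and whatever appears in the axons measures crossover.
- For B, pretreat the axons with anisomycin before giving them puromycin. This is your background.
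- For specificity, apply calnexin siRNA just to the axons for roughly 24 hours before labelling them. Puncta should drop.

Express each as puncta per tubulin-positive axonal area, sampled equally far from the groove exits, and repeat across independent cultures.

You have support for local synthesis if A is greater than B and the somata in A are unlabelled. The case is stronger if A is greater than S as well. Report (S − B)/(A − B) as a rough guide to crossover, and if it is large, repeat with a briefer pulse. Don't take S away from A, since A has no labelled somata contributing to it.

The evidence for this crossover is limited to one ER membrane protein and the route is unknown, so rely on your own S. Also avoid calling the dots translation sites, because puromycylated chains leave the ribosome.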